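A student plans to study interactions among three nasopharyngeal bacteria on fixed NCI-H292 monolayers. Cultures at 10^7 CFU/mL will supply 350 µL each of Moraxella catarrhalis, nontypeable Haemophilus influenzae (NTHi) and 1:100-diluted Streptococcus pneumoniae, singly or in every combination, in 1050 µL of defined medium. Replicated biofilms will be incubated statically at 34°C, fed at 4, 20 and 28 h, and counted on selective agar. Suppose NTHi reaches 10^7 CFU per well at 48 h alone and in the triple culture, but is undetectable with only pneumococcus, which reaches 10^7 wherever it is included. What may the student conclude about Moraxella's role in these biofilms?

My first question is whether diluting the pneumococcus could create the apparent protection. It starts at about 3.5 × 10^4 CFU per well, against 3.5 × 10^6 for each of the others, which puts it six or seven doublings behind. That could give NTHi several hours to establish itself. But NTHi has the same head start in the pairwise culture, where it disappears. To explain the result, the head start would have to be much greater in the triple culture, yet each species' inoculum and the total volume are matched. The ratio may set the conditions under which protection is possible, but it cannot account for the difference between these wells.

I also wonder whether Moraxella simply suppresses the pneumococcus, leaving NTHi with no real competitor. The counts argue against that, since pneumococcus reaches 10^7 wherever it is included. Moraxella could delay its growth without changing the endpoint, and earlier counts would show this. Even then, NTHi would be surviving at its monoculture level alongside a full pneumococcal population, and Moraxella would still be the reason. Because the epithelial cells are fixed, I need not invoke an active host response either.

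I would therefore let the student conclude that Moraxella protects NTHi from pneumococcal antagonism in these biofilms, taking it from undetectable to about 10^7 CFU per well at 48 hours without reducing the final pneumococcal count. The claim applies to these strains, this seeding ratio and these culture conditions. The counts do not identify the mechanism. Removal of pneumococcal hydrogen peroxide by Moraxella catalase is a plausible candidate, which could be tested by adding catalase to the NTHi and pneumococcus pair, but the conclusion that Moraxella is protective stands without that experiment.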